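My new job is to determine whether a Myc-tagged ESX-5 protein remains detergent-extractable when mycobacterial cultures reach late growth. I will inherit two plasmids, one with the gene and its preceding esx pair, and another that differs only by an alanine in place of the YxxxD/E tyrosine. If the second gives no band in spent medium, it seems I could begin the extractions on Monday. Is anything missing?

I still need a suitable extraction negative. Absence from spent medium doesn't establish absence from a Genapol wash. In Mycobacterium marinum, one heterologous ESX-5 substrate stays extractable after a motif mutation stops its release, whereas losing its upstream esx pair leaves it detectable only in cells. My protein could split the same way, and I would then mistake a real band for background. I'll delete the pair first, use that plasmid as my negative, and blot cells, supernatant and extract alongside those of the intact construct.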